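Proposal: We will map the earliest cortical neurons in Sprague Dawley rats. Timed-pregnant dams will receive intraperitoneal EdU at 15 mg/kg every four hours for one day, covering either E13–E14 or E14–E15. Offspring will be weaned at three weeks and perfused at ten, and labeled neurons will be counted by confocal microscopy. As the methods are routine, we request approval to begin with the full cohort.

Review: The proposal treats pregnant animals around the clock and then relies on their young reaching adulthood. In such designs, the dosing needed to miss no cells may exceed what is compatible with birth and rearing, and the limit can move with developmental stage.

ICR mice show this pattern. At the proposed dose and interval, somewhat over half of the pups survive treatment during E10.5–E11.5, but almost none survive treatment one day later. The cause is unknown, and rats develop on a different timetable, so I cannot say that either proposed window is affected. If one is, the applicants would lose that group and with it the comparison.

I recommend establishing survival first and coverage second. Pilot each window separately, and count stillborn, abandoned and weaned pups. Include a schedule of four 15 mg/kg injections six hours apart, which in mice permits survival on the sensitive day and labels about five times as densely as one pulse. Compare labeling at birth with a single-injection control. If losses are heavy, use fewer, more widely spaced injections, and commit the full cohort only when each window has a schedule that yields reared young.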